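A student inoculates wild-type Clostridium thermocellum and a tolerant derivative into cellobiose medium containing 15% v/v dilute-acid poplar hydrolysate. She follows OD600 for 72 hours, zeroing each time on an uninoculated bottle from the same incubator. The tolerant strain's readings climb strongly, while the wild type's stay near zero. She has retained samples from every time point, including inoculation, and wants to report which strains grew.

**1. Can she report that only the tolerant strain grew?**

She cannot yet. Its strong rise indicates growth, but the wild type is unresolved. Either strain may lighten poplar hydrolysate, even enough to give negative readings, and an uninoculated bottle misses that change. Because observed OD change equals turbidity gained minus background absorbance lost, fading can cancel modest growth.

**2. What should she measure?**

She should read each mixed sample against water, centrifuge it, and promptly read its clear supernatant at the same dilution and path length:

Cell OD = whole-culture OD − supernatant OD.

Every culture and time point needs its own supernatant, since strains may remove different amounts of color. Treating uninoculated medium identically reveals precipitates. A rise in cell OD beyond replicate noise counts as growth.

**3. What if the corrected trace is also flat?**

Evidence for the fading is only qualitative, and the correction needs checking on her material, so she should count cells or assay washed-pellet protein. If that also shows no increase, she can report no growth within 72 hours.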